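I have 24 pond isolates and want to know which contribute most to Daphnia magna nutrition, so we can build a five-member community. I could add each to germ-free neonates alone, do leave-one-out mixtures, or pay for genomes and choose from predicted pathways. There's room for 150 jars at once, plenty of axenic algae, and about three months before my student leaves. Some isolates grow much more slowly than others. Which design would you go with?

I would test the isolates singly, then use a second round to build and test the community. Leave-one-out mixtures of 24 are likely to show little because other members cover for the missing one, and genomes tell you what an isolate might make without telling you whether Daphnia benefits.

For the first round, use five jars per isolate, plus ten each for germ-free animals, the full mixture and a natural microbiota control, which makes 150. Put one neonate under 24 hours old in about 50 mL per jar, randomize across mothers, and measure length at day 6, survival and offspring through day 14. Five animals only gives a rough ranking, so repeat the run before choosing.

Spend the first two weeks on a pilot to find an algal ration at which the full mixture clearly beats germ-free animals, since generous feeding can hide a benefit. Start slow isolates earlier, wash everything, and inoculate at the same modest density, around 100,000 cells per mL, at each medium change. Heavy doses would mostly rank the bacteria as food. Plate rinsed animals at the end to see which isolates persist, and check the germ-free jars by plating and 16S PCR.

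Around week seven, assemble three or four candidate communities from the best eight or so isolates, favoring different taxa and keeping any slow grower that performs well. Compare them with the full mixture and germ-free controls, alongside the five leave-one-out versions of your favorite, at about 12 jars each for 21 days. Dropouts are much more informative at this size, and you still have a couple of weeks spare.

If no isolate helps alone, use the repeat run for random five-member mixtures, with each isolate equally represented, and estimate contributions by regression. Get 16S identities and freeze stocks now, and save genome sequencing for the final five, since that can happen after your student leaves.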